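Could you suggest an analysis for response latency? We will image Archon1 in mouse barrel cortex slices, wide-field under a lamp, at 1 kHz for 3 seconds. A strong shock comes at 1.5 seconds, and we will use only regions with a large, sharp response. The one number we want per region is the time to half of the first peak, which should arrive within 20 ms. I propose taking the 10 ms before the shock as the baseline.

Your local baseline is enough. Drift becomes a problem when you follow a feature for hundreds of milliseconds or seconds, or refer a late response to the start of the sweep. With lamp-lit Archon1 slices, the loss across 3 seconds can reach 4–5%, and measurements like those need a matching unstimulated sweep subtracted.

Your whole measurement spans about 30 ms. At that rate of fading, the baseline moves roughly 0.05% in that time, which is tiny beside a sharp response of a percent or two. Whatever brightness was lost in the first 1.5 seconds is already included in your baseline value.

For each region, average the ten frames before the shock to get F0 and calculate (F − F0)/F0. Align the repeats on the shock and average them. Find the first peak, then interpolate between the two frames on either side of half its height. Use the same region size and filtering throughout so that the latencies are comparable. Go ahead with the acquisition as you have designed it.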